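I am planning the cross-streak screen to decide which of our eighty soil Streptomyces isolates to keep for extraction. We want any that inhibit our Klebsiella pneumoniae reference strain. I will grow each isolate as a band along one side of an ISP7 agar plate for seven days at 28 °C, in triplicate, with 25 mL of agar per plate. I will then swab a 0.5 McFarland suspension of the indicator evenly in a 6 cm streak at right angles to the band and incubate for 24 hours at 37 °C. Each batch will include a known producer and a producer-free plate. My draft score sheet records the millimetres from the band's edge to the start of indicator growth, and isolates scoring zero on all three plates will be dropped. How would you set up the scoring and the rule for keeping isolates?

Dropping an isolate is the one irreversible step here, so what matters most is whether a zero really means no inhibition. A weak isolate kept by mistake costs you only an extraction.

Several causes of misleading scores are already covered. Fixed agar volume and a standardized suspension limit variation in diffusion and inoculum, while triplicates protect against one bad swab. The producer-free plate shows that Klebsiella grows on ISP7, and the known producer shows that inhibition is detectable. Some isolates will make their antibiotics only on other media, but that is a limit of any single-medium screen.

The score sheet is less secure, because it assumes that inhibition always forms a completely clear gap beginning at the band. A compound that only thins the streak would score zero. So would a plate with growth beside the band and a clear stretch farther out. That second pattern is possible because a week-old band alters nutrients and pH and releases several substances, each spreading a different distance. Conditions close to it could protect the indicator or suppress an antibiotic's activity. I would expect this to be uncommon, but either pattern could repeat on all three plates, and you would discard an active isolate with the evidence in plain view.

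Since you swab evenly, a thin or bare stretch recurring at the same distance is hard to blame on technique. Reading the whole streak takes little extra time and no extra plates. It may admit isolates that merely deplete nutrients, but testing their extracts will sort those out.

Keep the culture conditions, then, and score all 6 cm against the producer-free plate, recording where each clear or distinctly thinned stretch starts and ends. Keep any isolate that shows one, giving extraction priority to those that repeat on at least two plates. Drop an isolate only when all three streaks match the control throughout, in a batch whose controls worked. That should catch nearly all the inhibition these plates can show.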